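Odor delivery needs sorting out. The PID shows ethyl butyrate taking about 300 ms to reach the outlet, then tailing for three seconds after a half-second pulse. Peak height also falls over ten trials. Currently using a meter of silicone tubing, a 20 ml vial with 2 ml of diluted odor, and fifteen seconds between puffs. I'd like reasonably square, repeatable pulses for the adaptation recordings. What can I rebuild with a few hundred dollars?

Replace the silicone first. It absorbs ethyl butyrate and releases it slowly, making it the likeliest cause of the tail. The falling peaks probably reflect headspace that doesn't recover in fifteen seconds. The delay may just be transit time: a meter of 2 mm bore tubing takes about 300 ms to clear at 600 ml/min.

I'd use 1/16 inch bore PTFE tubing with PTFE or PEEK fittings (about $60), a three-way PTFE solenoid valve ($100 to $150), two rotameters ($100), and 100 to 250 ml glass bottles with ported caps ($40). Use 10 to 20 ml of odor in paraffin oil, made fresh daily, as the larger surface and reservoir slow depletion.

Run charcoal-filtered carrier air at about 1 L/min through a glass tube of 4 to 5 mm bore, ending 1 cm from the fly. Pass 100 ml/min continuously over the odor and put the valve after the bottle, sending odor to exhaust between pulses. This lets you sample a steady concentration instead of emptying accumulated headspace. Inject into the carrier 5 to 10 cm from the outlet, keeping the valve connection to a couple of centimeters. Allow several minutes to settle, and match the exhaust and delivery resistances to avoid an onset spike. If the airflow step affects your recordings, add a second valve that swaps in clean air between pulses.

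Test ten pulses with the PID at the fly's position, aiming for edges of tens of milliseconds and peaks within 5 to 10%. If peaks still fall, lower the flow through the bottle or add more liquid. If the tail persists, clean the valve and junction, and check that the PID's own inlet isn't contaminated. As a fallback, switch the odor stream into and out of a vacuum line right at the outlet.

For adaptation recordings, allow 30 to 60 seconds between trials and save the PID trace, so stimulus drift can't masquerade as adaptation.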